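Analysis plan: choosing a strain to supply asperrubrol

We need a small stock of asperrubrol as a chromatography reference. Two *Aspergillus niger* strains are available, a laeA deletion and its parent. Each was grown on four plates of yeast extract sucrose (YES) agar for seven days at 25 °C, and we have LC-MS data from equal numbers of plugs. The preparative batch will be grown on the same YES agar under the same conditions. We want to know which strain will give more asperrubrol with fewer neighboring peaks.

We will compare the strains directly in the existing YES data.

The medium would be a concern if we were asking whether asperrubrol depends on LaeA. YES lets the mutant make this compound even though it needs the regulator on Czapek yeast autolysate (CYA) agar, so a regulatory question would call for CYA. Here, however, the batch will be grown on YES. The plates already measured represent exactly the condition we need to predict, and asperrubrol is equally useful however its pathway was switched on.

We will confirm the peak by accurate mass and UV spectrum, integrate it in every extract, and calculate the mean area and spread for each strain, treating each plate as one replicate. We will then inspect the surrounding part of the chromatogram for compounds likely to complicate purification. The strain with the larger peak will be chosen unless those compounds overlap it badly. If yields are similar, the cleaner extract will decide. The result will be recorded as relative yield on YES, and no additional medium is needed.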